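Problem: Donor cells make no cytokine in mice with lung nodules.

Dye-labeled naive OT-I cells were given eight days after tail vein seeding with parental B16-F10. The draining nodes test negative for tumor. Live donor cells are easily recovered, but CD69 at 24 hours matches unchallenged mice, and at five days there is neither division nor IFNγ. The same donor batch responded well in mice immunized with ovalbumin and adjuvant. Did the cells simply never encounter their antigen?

Likely cause: They never encountered it. Missing IFNγ deserves a second look when the tumor carries the antigen that the donor cells recognize. Small, settled lung melanomas can then induce CD69 and proliferation but few effectors, without invading the node or growing progressively. Only transfers right after seeding tend to respond well, probably as a side effect of injection. That pattern has not appeared in every laboratory or with every antigen.

These mice, however, received the parental line. It does not express ovalbumin, so OT-I cells have nothing to recognize. Resting CD69 levels and undiluted dye agree with that reading, and the immunized controls show that the cells and assay work.

Remedy: Record this cohort as an antigen-negative control. It gives no reason to search for a differentiation defect. Repeat with an ovalbumin-expressing line, confirming expression before injection, or choose T cells specific for an antigen the parental tumor makes. Keep both the CD69 and IFNγ readouts in the repeat to check whether recognition and function diverge in your hands.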